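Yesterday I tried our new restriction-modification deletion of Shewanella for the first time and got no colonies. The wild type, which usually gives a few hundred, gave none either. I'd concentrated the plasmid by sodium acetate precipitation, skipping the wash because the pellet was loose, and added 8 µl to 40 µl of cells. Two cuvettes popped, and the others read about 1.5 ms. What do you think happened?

Salt carried over with the plasmid almost certainly spoiled the pulses. The unwashed pellet retained sodium acetate, and 8 µl in 40 µl of cells is a big dose. That explains the arcing and the 1.5 ms time constants, which should be near 5 ms at 25 µF and 200 ohms. Since the wild type failed too, this says nothing about your deletion yet.

Clean the DNA on a spin column and elute in water, or drop dialyze it on a 0.025 µm membrane over water for 30 minutes. You could also reprecipitate with glycogen and wash twice in 70% ethanol, spinning again after each wash to secure the pellet. Recheck the concentration and use just 1 to 2 µl per 40 µl of cells.

With fresh cells and new cuvettes, pulse an aliquot without DNA first. If that also reads short, wash the cells twice more and check the settings. Then run both strains with the cleaned plasmid, plus the wild type with a prep that has worked before. Plate tenfold and hundredfold dilutions of the mutant too, as it may give far more colonies than you're used to.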